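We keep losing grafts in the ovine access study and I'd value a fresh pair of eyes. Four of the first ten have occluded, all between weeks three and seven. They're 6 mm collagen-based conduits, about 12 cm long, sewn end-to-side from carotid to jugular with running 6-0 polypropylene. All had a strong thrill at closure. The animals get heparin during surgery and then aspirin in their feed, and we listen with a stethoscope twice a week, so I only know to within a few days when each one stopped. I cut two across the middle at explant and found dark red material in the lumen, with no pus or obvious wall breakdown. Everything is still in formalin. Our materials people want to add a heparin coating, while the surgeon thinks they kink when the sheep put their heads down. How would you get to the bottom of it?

My bet is intimal hyperplasia at the venous anastomosis, given the timing. Midgraft clot follows almost any occlusion, so hold off on the coating.

1. Section all four venous ends lengthwise through heel and toe, sampling arterial ends and midgraft too. Request H&E, elastin and smooth muscle actin stains. Thick neointima argues for a wider, shallower anastomosis.
2. Scan the six survivors weekly, head up and down. A fixed venous jet indicates stenosis, while postural flow loss calls for rerouting and raised feeders.
3. Check platelet inhibition, because aspirin works poorly in sheep. Verify any replacement too, including clopidogrel.

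If the ends are open and nothing kinks, look for collagen degradation and surface thrombosis, then compare coated and uncoated grafts. Explanting the next failing graft before it clots will give the clearest histology.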